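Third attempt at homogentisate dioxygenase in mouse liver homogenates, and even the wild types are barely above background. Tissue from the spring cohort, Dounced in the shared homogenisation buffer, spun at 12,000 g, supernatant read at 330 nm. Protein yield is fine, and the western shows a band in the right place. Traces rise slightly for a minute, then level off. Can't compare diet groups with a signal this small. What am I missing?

My best bet is that the enzyme has lost its ferrous iron, which a western wouldn't reveal. Check whether the shared buffer or its protease inhibitors contain EDTA. There are three causes to consider, in this order:

- The iron is chelated or oxidised. Make fresh, chelator-free buffer and preincubate the extract for 10 minutes with 0.1 mM fresh ferrous sulfate and 1 mM ascorbate. Assay near pH 7 with 0.2 to 0.5 mM fresh homogentisate.
- The product is being consumed. Liver's glutathione-dependent isomerase removes the maleylacetoacetate you measure at 330 nm, which could explain the plateau. A desalting spin column removes the glutathione, along with any EDTA.
- The spring tissue has lost activity in storage. If iron doesn't restore it, you need fresh tissue or pieces kept unthawed at −80 °C.

To separate these in an afternoon, assay one wild-type extract with and without desalting, each with and without iron plus ascorbate, alongside a fresh liver. Rescue by iron points to the cofactor, rescue by desalting alone to product removal, and activity only in fresh liver to storage. Include blanks without extract, since homogentisate autoxidises, and use initial slopes.

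If traces still flatten, compare the diet groups by oxygen uptake or homogentisate loss on HPLC, as neither needs the product to accumulate.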